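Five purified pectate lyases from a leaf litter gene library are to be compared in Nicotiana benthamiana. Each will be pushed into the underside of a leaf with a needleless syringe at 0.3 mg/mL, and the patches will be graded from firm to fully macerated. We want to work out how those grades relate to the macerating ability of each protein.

Softening follows pectate cleavage. Early cleavage is approximately dose × time × peak activity × f(pH), where f is the fraction of that enzyme's peak activity retained.

Equal doses and times cancel between candidates, but f does not, since each has its own curve. One buffer therefore confounds ability with pH preference.

To bring every f near one, measure polygalacturonate cleavage at 235 nm across pH 3.8 to 10, then dialyze each candidate into its optimal buffer. Buffer injury now varies too, so grade each patch against adjacent dialysate alone. Leaf evidence is slight; check by also infiltrating at one shared pH.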